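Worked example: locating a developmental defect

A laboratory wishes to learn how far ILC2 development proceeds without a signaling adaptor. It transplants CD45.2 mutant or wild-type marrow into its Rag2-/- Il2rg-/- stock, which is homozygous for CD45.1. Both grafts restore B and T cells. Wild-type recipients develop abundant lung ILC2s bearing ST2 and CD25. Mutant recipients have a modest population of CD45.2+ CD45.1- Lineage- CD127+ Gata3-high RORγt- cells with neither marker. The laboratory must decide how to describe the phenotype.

The customary reading attributes such cells to the transplant. Its weakness is that the recipient strain can itself carry a few Gata3-high lung cells lacking ST2 and CD25. Where both partners are CD45.2 and otherwise unmarked, this result would therefore be inconclusive. Support for that background is thin and varies among laboratories, so each colony is best assessed by staining mice that received no marrow.

That weakness does not affect this experiment. The stock expresses only CD45.1, whereas the cells in question express only CD45.2. They came from the mutant marrow, and the customary reading stands without any sorting or genotyping.

Proceed with the standard analysis. For each lung, enumerate donor Lineage- CD127+ Gata3-high RORγt- cells, then determine the number and fraction expressing both ST2 and CD25, using wild-type recipients as the positive reference. Report that mutant marrow produces Gata3-high ILC-like cells that lack the mature ILC2 phenotype. Whether the cells are arrested, or the adaptor merely controls expression of these two markers, is a question for further experiments.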